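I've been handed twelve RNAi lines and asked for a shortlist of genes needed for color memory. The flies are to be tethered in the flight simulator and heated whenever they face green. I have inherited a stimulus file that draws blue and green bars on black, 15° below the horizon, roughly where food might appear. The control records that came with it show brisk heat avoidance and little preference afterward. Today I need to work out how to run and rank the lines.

I can't find memory defects unless my controls have memory to lose. With these low bars on black, even normal flies may score near zero, and I would be ranking noise. Their brisk avoidance doesn't reassure me, since avoidance and discrimination both survive at elevations where memory fails.

So the display comes first. I'll center the bars at +20°, with edges at +10° and +30°, which means 0.176 and 0.577 arena radii above the eye. I'll also level every head under a scaled eyepiece, with the clamp in its rig orientation. Frontal retinal elevation is approximately bar elevation minus upward pitch, so a batch glued with heads tipped up could look like a hit.

That angle is only a starting value for our genetic background. I'll try separate control groups every 10° from −20° to +30°, score (safe time − punished time)/total time with the heat off, and compare them by Kruskal-Wallis. Once fresh controls confirm the chosen position, I'll fix the geometry and rank each line by its shortfall from controls run alongside it.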